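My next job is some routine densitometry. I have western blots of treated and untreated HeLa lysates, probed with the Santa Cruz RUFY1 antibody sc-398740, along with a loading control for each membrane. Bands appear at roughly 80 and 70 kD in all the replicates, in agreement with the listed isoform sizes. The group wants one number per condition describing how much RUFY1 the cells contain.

Before drawing anything, I need to decide which bands are RUFY1. Size and reproducibility cannot tell me, because an unrelated protein can offer both. What counts is whether a band fades on knockdown. For this antibody in HeLa, the upper one does and the lower one does not, so I am leaving out the 70 kD signal.

What would adding them cost me? If a constant contaminant supplies a fraction f of the control sum, I would observe (1 − f) × true fold change + f. Every response would slide toward one, and I might call an effective treatment inactive.

So I will outline the 80 kD band and choose background clear of its neighbor. On an image with bright bands, I subtract mean background from mean intensity and multiply by area. Then I normalize to loading and to the same membrane's untreated average. The group gets a number labeled long-isoform RUFY1, with a note that the total was not measured.

This band assignment has had little independent checking. I should test our vial on lysate depleted of all isoforms, using identical boxes.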